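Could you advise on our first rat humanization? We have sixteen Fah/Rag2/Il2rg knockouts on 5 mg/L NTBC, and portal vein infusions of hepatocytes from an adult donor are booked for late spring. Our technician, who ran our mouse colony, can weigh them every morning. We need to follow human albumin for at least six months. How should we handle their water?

Put every NTBC change on the calendar before you operate. From a week ahead of infusion, give seven days of 0.2 mg/L, then four of 5 mg/L, and keep repeating. Tell your technician not to await weight loss, because a rat's liver can be failing while its weight holds. Morning checks may shorten a low-dose stretch but must never lengthen it; at nine days, expect roughly half to die. These numbers have limited backing, so use the intervening months to check survival, transaminases and fibrosis in a few cycled, untransplanted animals.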